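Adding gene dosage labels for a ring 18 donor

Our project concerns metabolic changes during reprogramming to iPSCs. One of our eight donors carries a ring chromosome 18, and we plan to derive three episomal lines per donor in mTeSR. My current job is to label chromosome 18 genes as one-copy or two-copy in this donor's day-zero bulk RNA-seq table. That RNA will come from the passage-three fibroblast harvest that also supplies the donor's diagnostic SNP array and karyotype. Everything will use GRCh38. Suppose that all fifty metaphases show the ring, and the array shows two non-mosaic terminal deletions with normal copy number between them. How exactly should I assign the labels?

The labels must describe DNA copy number in the cells that supplied the day-zero RNA. A ring replacing one homologue, with both ends deleted, predicts one copy of each terminal segment and two copies of the interior. The point to establish is whether a different cell population could give the same findings.

Rings can be lost or duplicated during division, and a balanced mixture of such cells could average to normal interior copy number on an array. However, the ring is present in all fifty metaphases, which excludes ring-free cells above about 6% of the dividing population at 95% confidence. The array also samples nondividing cells and shows non-mosaic deletions. Any small remaining minority would not change an integer label for bulk RNA. An inverted duplication beside a breakpoint, which can accompany ring formation, is excluded at array resolution by the normal intervening copy number.

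A mismatch between the tested and sequenced material is the next candidate. Ring chromosomes can be lost during reprogramming and replaced by a second copy of the normal homologue, but that concerns the derived lines. Here the RNA, array and karyotype share one fibroblast harvest, taken before reprogramming, so there is no interval in which the populations could diverge. The common GRCh38 build likewise removes any coordinate mismatch.

What remains is an interval comparison. Expression values play no part in it, since a one-copy gene need not be expressed at half the usual level. A gene crossing a deletion boundary simply has no single whole-gene copy number.

Intersect the GRCh38 gene coordinates with the array's two deletion intervals. Label genes wholly within either deletion as one-copy and genes wholly within the retained interior as two-copy. Mark any gene overlapping a breakpoint, taken as the gap between the adjacent deleted and retained probes, as breakpoint-overlapping. These labels can be applied to the day-zero table with high confidence.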